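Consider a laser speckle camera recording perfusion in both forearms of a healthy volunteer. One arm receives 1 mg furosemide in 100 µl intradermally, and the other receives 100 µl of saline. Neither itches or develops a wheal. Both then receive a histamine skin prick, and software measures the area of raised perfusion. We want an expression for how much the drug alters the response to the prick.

The camera registers vasodilation whether or not it is felt. Let S represent injection flare, D the drug's addition, H the histamine response and I its alteration.

The arms measure S + D + H + I and S + H. Subtracting leaves D + I.

Isolating I therefore requires identically timed injections without histamine, giving (S + D) − S = D. Subtract this from the first difference, remembering that overlapping areas need not add linearly.

On laser Doppler images, S is roughly 3 cm² and D about as large. Laboratories disagree, so measure both with your camera.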